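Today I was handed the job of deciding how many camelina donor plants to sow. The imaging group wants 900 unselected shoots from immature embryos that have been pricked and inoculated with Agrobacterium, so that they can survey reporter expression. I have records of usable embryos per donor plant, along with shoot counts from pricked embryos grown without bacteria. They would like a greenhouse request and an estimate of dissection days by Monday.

Both answers follow from the embryo number, which is 900 divided by shoots per embryo. I was about to use the sterile counts, reduced for infection losses. But pricking followed by inoculation can yield more than twice the shoots of pricking alone in this explant, even when bacteria do nothing for intact embryos. I could end up requesting several times the plants and labor we need.

For Monday, I will pencil in three shoots per embryo, giving 300 embryos. Dividing that by usable embryos per plant gives the sowing number, and dividing it by our daily excision rate gives the dissection days.

That allowance has little evidence behind it and may fail in our line, so I will reserve backup bench space. Our earliest pods will supply at least three dishes of 20 embryos to prick and inoculate, alongside untreated, single-treatment, and pricked mock controls if supplies permit. All will get 150 mg/L Timentin and no hygromycin. The combined treatment's ten-week shoots per starting embryo will become my final divisor. I will mark the request as valid only for unselected shoots.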